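A label can change the living thing it is meant to describe.

EdU marks newly copied DNA. For unknown reasons, a dose that normal yeast tolerates can impede replication in a chromatin assembly mutant, so identical labelling makes that mutant look more defective than it is.

SiR-actin reveals the internal scaffolding of live cells. It can also make HeLa cells bulge, probably by stabilising their filaments, which distorts the outlines being measured. In both cases, the label's effect passes for a trait.

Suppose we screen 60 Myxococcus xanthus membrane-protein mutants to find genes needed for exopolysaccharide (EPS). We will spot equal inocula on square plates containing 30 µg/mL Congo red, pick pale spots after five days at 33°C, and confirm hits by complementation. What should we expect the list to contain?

Here too, unlike strains must function while exposed to a label, which may handicap some of them.

| Case | Label | Misleading result |
|---|---|---|
| Yeast | EdU | Slow replication |
| HeLa | SiR-actin | Irregular shape |
| Screen | Congo red | Thin, pale spot |

Expect that true EPS genes may be mixed with genes needed merely to withstand the dye, in unknown proportions.

Congo red at this ordinary dose can inhibit mutants with weakened envelopes despite normal EPS, and complementation rescues both kinds of hit. For each candidate and the parent, divide colony counts with dye by counts without. Then stain separately with calcofluor white (50 µg/mL) and trypan blue (20 µg/mL). Keep the hits that grow comparably on these but stain weakly.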